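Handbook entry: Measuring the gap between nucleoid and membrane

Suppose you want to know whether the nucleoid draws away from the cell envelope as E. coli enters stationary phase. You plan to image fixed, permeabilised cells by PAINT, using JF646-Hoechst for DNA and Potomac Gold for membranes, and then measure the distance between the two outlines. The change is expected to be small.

1. Replace the customary PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding MEA. Both probes are brighter in it, so the outlines that define your gap are located more precisely.
2. Keep every ingredient, because the benefit could come from pH, salt, Tris or MEA.
3. Keep your usual exposures, because Hoechst probe binding times barely change.
4. Thiols can impair photoactivatable proteins, but this experiment has none, so image every growth stage in this buffer before measuring gaps.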